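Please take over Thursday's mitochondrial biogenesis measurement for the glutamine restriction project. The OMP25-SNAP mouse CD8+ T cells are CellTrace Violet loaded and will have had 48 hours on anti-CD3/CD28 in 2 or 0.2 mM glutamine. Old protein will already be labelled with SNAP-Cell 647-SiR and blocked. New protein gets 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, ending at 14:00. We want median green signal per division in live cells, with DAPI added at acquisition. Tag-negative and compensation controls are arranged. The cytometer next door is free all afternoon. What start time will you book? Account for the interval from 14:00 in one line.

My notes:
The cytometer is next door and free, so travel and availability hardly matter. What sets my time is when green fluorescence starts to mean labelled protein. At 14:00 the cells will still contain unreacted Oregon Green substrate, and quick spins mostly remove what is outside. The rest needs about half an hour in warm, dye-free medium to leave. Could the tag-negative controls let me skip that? They could, provided I keep the cells cold to steady the background and tagged cells clearly exceed it in each arm. Waiting has its own cost, because warm cells keep degrading mitochondria, possibly at different rates in the two glutamine conditions.

Reasoning can't give me the timescale. It comes from limited experimental data on OMP25-SNAP in activated CD8+ T cells, where a subset tends to lose new label through autophagy within half an hour to two hours at 37°C. Reading after a warm rest risks scoring those cells as poor synthesizers, so I'll read immediately, washing again in the cold if separation from the controls is weak.

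I'm booking 14:20, with 14:00 to 14:20 for three washes at 4°C, the walk over on ice and DAPI.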